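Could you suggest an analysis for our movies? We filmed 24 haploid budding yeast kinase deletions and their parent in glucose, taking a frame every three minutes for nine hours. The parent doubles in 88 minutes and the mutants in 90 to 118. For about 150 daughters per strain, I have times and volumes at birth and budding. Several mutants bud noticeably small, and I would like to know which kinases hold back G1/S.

Score them on minutes in G1 at equal birth volume. Daughters born the same size wait about equally long across your range of growth rates, so your slowest mutant would gain about a quarter less log volume with perfectly normal timing. Judged on budding size or volume gain, it would seem to have lost an inhibitor.

Keep daughters born at least 100 minutes before filming stopped. For each mutant, take the overlap between its central 80% of birth volumes and the parent's, and cut it into ten equal-width bins. Subtract the parent's median duration from the mutant's in each bin, then average. Combine per-bin rank-sum P values by Fisher's method, starting at a 0.001 cutoff, and score independent parent replicates to set a minimum effect.

Your candidates will score negative, often by around ten minutes, and should also gain less volume. Confirm them with 300 daughters.

This assumes that mutations and poor nutrients slow cells alike. Film the parent on carbon sources spanning your doubling times, and check that its curves of duration against birth volume coincide.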